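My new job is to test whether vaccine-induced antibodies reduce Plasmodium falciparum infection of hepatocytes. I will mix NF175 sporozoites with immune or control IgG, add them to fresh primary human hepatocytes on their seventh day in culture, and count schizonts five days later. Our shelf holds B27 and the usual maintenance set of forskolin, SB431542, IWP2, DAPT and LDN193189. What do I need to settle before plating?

Each count will reflect both what the antibodies block and what the medium supports, so I need well-populated control wells. Adding all five compounds is tempting, especially as three help on their own. But in week-old primary human hepatocytes, that combination supports schizont number and size poorly.

I should pick one to suit my endpoint. IWP2 would be right for size and maturation, whereas numbers call for either SB431542 or DAPT. I'll put both antibody groups in serum-free Williams' E with B27, adding only 10 µM SB431542.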